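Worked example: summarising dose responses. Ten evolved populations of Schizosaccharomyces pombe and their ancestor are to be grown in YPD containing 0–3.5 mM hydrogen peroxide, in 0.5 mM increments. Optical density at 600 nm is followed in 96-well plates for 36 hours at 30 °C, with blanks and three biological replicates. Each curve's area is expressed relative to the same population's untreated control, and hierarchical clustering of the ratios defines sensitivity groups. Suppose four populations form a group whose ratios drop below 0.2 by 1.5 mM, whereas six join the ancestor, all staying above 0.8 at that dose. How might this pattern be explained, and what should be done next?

Four populations appear to have evolved peroxide sensitivity, while six retain ancestral tolerance at 1.5 mM. Could another distance metric regroup them? That would require intermediate or overlapping profiles, but these ratios are separated by more than 0.6 on a scale of roughly zero to one, a split visible without any clustering. The grouping holds.

The four probably lost some oxidative stress defence, through a trade-off or hitchhiking. Next, use finer dose steps below 1.5 mM to estimate half-inhibitory concentrations, and compare genomes for genes or pathways repeatedly hit in the sensitive group, particularly Sty1–Atf1, Pap1 and catalase. Then reconstruct candidate mutations in the ancestor to identify the cause.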